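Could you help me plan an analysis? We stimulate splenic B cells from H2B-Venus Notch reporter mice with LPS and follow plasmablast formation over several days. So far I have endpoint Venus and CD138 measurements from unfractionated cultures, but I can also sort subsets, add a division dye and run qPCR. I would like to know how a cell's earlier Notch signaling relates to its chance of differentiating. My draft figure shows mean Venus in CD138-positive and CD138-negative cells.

Your draft figure could suggest that plasmablasts arise from cells with little Notch signaling, even though Notch-dependent marginal zone cells produce them readily. Adjusting for division is insufficient, because more differentiated cells are more often dim within the same generation. Some likely founders are also dim before you begin. I would proceed as follows, giving most attention to steps 1 and 3.

1. Examine fresh follicular and marginal zone cells separately. Expect about half of the marginal zone cells to be dimmer than typical follicular cells. These retain high Hes1 and have more Ki-67, Irf4 and Blimp1, so they appear primed to differentiate. For any bimodal histogram, gate at the valley and give both the dim percentage and the bright peak's median.

2. Load a far-red division dye, stimulate, and plot Venus against the dye. Most cells should fade as they divide, with a small group staying bright.

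3. Select a single division peak and divide it into CD138 bins. Apply the same Venus gate to each and compare the low fractions. Expect them to rise with CD138, which division number cannot explain.

4. Measure Hes1 or Dtx1 in sorted bright and dim fractions before calling anything unsignaled. Other pathways regulate these genes, so high expression does not prove ongoing Notch activity. Include Notch2, since its decline alongside the targets in plasma cells supports real shutdown.

5. Culture sorted bright and dim founders separately. With background subtracted, dilution predicts F0/2^n, where F0 is starting fluorescence and n is the number of divisions. Analyze only generations predicted to exceed background. Lower readings suggest extra loss, and higher readings suggest new synthesis. Record CD138 too, to see whether dim founders differentiate preferentially.

The evidence is correlative and rests on one reporter line. Step 5 is a proposed control, and neither faster degradation nor chromatin reorganization is an established cause. Expect the same direction in your cultures, but measure its size yourself.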